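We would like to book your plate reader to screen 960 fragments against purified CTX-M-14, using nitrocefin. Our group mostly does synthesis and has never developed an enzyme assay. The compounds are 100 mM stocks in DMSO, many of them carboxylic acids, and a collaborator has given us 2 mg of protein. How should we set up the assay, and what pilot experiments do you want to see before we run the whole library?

I'd screen at 1 mM fragment in clear, flat-bottomed 96-well plates, with 100 µL per well. Use 20 mM HEPES, 150 mM NaCl, pH 7.0, with 0.01% Triton X-100. Keep the buffer dilute, because both HEPES and phosphate inhibit CTX-M-14 moderately and can mask weak hits, probably by occupying the carboxylate pocket your acids would bind. At 20 mM it should still handle 1 mM acid, and the detergent limits aggregation and enzyme loss to plastic. Your 2 mg is ample, so freeze small concentrated aliquots and dilute one fresh each day.

Add 1 µL of stock to 79 µL of enzyme solution, wait ten minutes, then start with 20 µL of nitrocefin using a multichannel. Begin with final concentrations of about 0.1 nM enzyme and 50 µM nitrocefin. Read at 486 nm every 15 to 20 seconds for five minutes and use the initial slope, which removes most interference from compound colour. Keep nitrocefin as a 10 mM DMSO stock, frozen and dark, and allow about 10 mg for the project.

Before the full run, I'd like to see four pilots. First, titrate the enzyme to find a concentration giving straight traces with about 10 to 15% of the substrate consumed. Second, measure Km in the screening buffer using roughly 5 to 200 µM nitrocefin, then screen at one to two times Km so competitive fragments remain detectable. Third, confirm that the enzyme tolerates your total DMSO, about 1.5%, and that 10 µM avibactam abolishes activity. Also check that your most acidic fragments shift the pH by no more than about 0.2 units, raising the buffer only as far as needed. Finally, run half a plate each of uninhibited and inhibited controls, followed by one library plate on two separate days. Aim for a Z' (a measure of control separation) above 0.5 and repeatable hits.

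With 80 fragments and 16 controls per plate, the library fills twelve plates. Book two or three half days for pilots and one day to screen in duplicate.

Retest anything inhibiting by more than about 30% as a dilution series, checking for cloudiness, pH shifts and signal without enzyme. If hits are scarce, try 2 mM with matched DMSO controls, rechecking the pH. Confirm the best from fresh solid, then by NMR, SPR or crystallography, before starting synthesis.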